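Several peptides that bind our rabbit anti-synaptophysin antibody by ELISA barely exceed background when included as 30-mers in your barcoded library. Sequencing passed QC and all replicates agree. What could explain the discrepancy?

The likeliest explanation is avidity. Densely coated ELISA peptides let an antibody hold on with both arms, whereas library peptides bind singly and weak binders wash off. Try a competition ELISA with free peptide at about 1 nM to 10 µM. If only micromolar concentrations compete, use more antibody in the library assay and shorten the washes.

Next, compare the peptides themselves. The antibody may need a free terminus or modification that the 30-mer lacks, or the extra flanks may mask the epitope. Include the exact 30-mer in that competition, and if only the original competes, redesign with the epitope in several positions. If your design added a lone cysteine, such as a leftover conjugation handle, try serine there, since cysteine can lower enrichment in this assay even outside the epitope.

Also check that these peptides are well represented in the input, and that another rabbit antibody enriches properly on the same beads. For modification-dependent epitopes, stay with synthetic peptides.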